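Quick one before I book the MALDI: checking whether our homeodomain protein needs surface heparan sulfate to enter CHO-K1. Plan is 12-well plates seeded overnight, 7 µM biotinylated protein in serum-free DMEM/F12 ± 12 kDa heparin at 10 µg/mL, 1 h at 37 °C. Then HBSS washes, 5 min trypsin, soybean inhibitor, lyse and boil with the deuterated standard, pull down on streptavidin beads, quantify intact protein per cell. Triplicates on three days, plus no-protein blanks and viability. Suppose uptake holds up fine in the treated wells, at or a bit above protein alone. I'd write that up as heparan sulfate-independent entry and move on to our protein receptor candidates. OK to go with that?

Unchanged uptake is informative only if heparin actually prevented the protein from binding cell-surface heparan sulfate. At 10 µg/mL, 12 kDa heparin is about 0.83 µM, against 7 µM protein, or roughly eight proteins per chain. A chain of about twenty disaccharides might accommodate three to five homeodomains, as a rough estimate. Several micromolar protein could therefore remain free, possibly enough to sustain uptake at its usual level.

Heparin can also do more than compete. With a basic protein in excess, each chain can gather several molecules into clusters that still bind cells, settle onto the monolayer or deliver more protein per uptake event, although results differ between labs and low-dose heparin can also inhibit uptake. Bound heparin may also shield the protein from trypsin, allowing surface material to survive and be counted as internal. A signal at or slightly above control is therefore compatible with entry that depends on heparan sulfate.

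The remaining steps are less troubling. Biotin in DMEM/F12 should be washed away before it can compete for streptavidin, and endogenous biotinylated proteins have different masses. Soybean inhibitor and boiling limit digestion after lysis, while the deuterated standard corrects for subsequent losses. The biotin tag and serum-free hour are common to both arms. However, neither the blanks nor the viability check shows that competition worked.

The proposed conclusion carries a substantial risk of being a false negative, so it should wait. The one change is to make the deciding comparison CHO-K1 against heparan sulfate-deficient pgsD-677 cells, using the same assay without heparin. That avoids both incomplete competition and heparin-induced clustering. Preserved uptake in the mutant would justify moving to the receptor candidates, whereas a clear fall would indicate a heparan sulfate contribution. It is very likely that the present design cannot establish independence, although the true entry route remains open.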